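Why would anyone assay a reporter in a mouse that never received it? Because with a phosphatase reporter, that mouse's kidneys can read high. Heating and an inhibitor are supposed to eliminate native activity, but some persists, from an enzyme nobody has identified. You learn what your zero really is only by measuring it.

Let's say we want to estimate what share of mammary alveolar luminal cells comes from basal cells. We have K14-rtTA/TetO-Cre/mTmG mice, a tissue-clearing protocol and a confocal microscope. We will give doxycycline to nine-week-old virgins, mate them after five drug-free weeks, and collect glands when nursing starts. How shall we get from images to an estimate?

Once again, we are counting on a treatment to stop a process completely, and whatever escapes will land in our total. The drug-free weeks do the job of heat and inhibitor, while uninduced Cre is the stubborn kidney enzyme. Simply counting green luminal cells would make our estimate too high. But there is one difference. A mouse lacking the reporter would be useless here, because our background comes from the transgenes themselves.

During pregnancy, this driver can label luminal cells without doxycycline, even if it marked only basal cells beforehand. Small clones at lactation are probably that leak. So keep littermates with all three transgenes, never induce them, and collect them at the same stage and parity. Measure luminal clone density and labeled fraction in every mouse, and subtract the never-induced means. Only what remains is even a candidate for basal ancestry.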